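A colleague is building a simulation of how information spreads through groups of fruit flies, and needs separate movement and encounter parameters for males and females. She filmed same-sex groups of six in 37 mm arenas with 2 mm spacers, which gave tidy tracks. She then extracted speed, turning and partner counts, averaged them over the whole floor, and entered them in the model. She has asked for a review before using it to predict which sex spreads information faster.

Record the calibration videos again with 3 mm of internal height before running predictions. Under a 2 mm ceiling, flies still walk, but they follow less straight paths, spend more time moving centrally and meet fewer partners. Expect the locomotor distortion to be almost half again as large in females, probably because of their size. Social behaviour is affected about equally in both sexes. The simulation would inherit both sparse networks and an artificial sex difference. A 2.5 mm compromise is untested, while much taller arenas may add parallax error.

The tidy tracks buy little for group averages. Keep one sex, genotype and treatment in each arena, average over its flies, and count each video once. Correct identities in a few videos and compare the averages before and after, including partner counts. Any parameter describing a particular individual's contacts still needs corrected tracks, as would mixed groups.

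Estimate edge and centre parameters separately, since whole-floor values can hide changes in central movement and spacing. Place the boundary where the occupancy peak beside the wall ends, roughly 3 mm inward for these arenas.

Keep six flies in every group, because additional encounters increase turning. Use even visible illumination, because dim red light fragments walking and reduces interactions.

If another height is necessary, or the flies are unusually large, record independent groups of each sex at two heights. For each metric, calculate d = (mean at lower height − mean at greater height) / the larger of the two standard deviations. Regress female d on male d across metrics, once for locomotion and once for social behaviour. A slope far from one suggests unequal sensitivity. Inspect d too, especially for straightness and central movement, since both sexes could be distorted equally. Magnitudes around 0.2 are small and those around 0.8 are large.

State the height alongside the predictions. The evidence is confined to one strain at two heights and does not show that 3 mm eliminates confinement.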